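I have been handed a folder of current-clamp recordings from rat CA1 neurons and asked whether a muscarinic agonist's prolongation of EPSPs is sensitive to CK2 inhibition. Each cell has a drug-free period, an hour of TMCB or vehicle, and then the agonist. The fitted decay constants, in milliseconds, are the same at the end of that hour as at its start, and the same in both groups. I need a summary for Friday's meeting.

The natural first move is to normalize to the pre-agonist decay and compare groups. That misleads when a CK2 inhibitor has already slowed decay, which can happen independently of SK channels and mimic a block. I would then need apamin-sensitive current instead. Labs differ on this, so the thing to check is the raw baseline, and mine did not move in TMCB. The agonist has its usual room to act. I'll divide agonist decay by baseline decay for each cell and report the group difference with a confidence interval.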